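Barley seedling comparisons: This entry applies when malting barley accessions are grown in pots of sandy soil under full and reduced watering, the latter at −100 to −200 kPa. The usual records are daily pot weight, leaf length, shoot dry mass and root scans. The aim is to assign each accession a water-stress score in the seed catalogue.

1. Calibrate penetrometer resistance (2 mm, 30° cone) and matric potential against water content. Drying can take even loose loamy sand from about 0.3 to 1 MPa, and 0.75 MPa stunts well-watered wheat. Scores based on stunting alone may therefore reflect root impedance.

2. Compare root diameters at matched nitrate supply. Hard soil and nitrate both thicken roots, whereas water shortage usually does not.

3. Model final daily transpiration from shoot mass and root length density, then add treatment. Little gain hints that water supply was secondary.

4. Always run wet sand columns alongside, because these isolate impedance. Keep nutrient solution 30 cm below the surface, and place 17 kg on a 14 cm disc, using foam for controls. Expect about 0.75 and 0.2 MPa.

5. Rank stressed-to-control leaf lengths in both systems, since absolute growth differs. Similar rankings implicate hardening. Verify this for barley, as the supporting evidence is indirect and comes from young wheat.

6. Label unchecked scores "response to moderate soil drying", because they do not establish sensitivity to water shortage.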